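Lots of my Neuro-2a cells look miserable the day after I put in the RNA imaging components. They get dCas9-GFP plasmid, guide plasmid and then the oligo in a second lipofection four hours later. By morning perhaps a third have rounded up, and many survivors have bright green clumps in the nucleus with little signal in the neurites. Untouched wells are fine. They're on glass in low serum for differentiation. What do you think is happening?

My best bet is toxicity from two lipofections in low serum, with dCas9 overexpression producing the clumps.

1. The cells get too much lipid while already stressed. Transfect the plasmids in growth medium at about 70% confluence, change the medium after four to six hours, and start differentiation the next day. Deliver the oligo 24 to 48 hours later with half the lipid.
2. Excess dCas9 without guide collects in nucleoli. Cut that plasmid five- to tenfold, keep the guide in excess, and image dim cells. One U6 cassette may not make enough guide, so if nucleoli stay bright, try three to six complete cassettes on one plasmid, which raises guide supply without more DNA or lipid. A nuclear localisation signal also keeps unbound protein out of neurites.
3. The oligo may itself be toxic, especially if it has a phosphorothioate backbone. Try a quarter and half of your dose.
4. Stressed cells detach easily from glass, so coat it with poly-D-lysine and laminin.

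To separate these, run one plate with both lipid doses but no cargo, plasmids only, oligo only, and the full protocol. Rounding with lipid alone implicates delivery, although empty lipid can be harsher than complexes. Otherwise, see which cargo reproduces it. Check the clumps in phase contrast too, since nucleoli appear as dark nuclear bodies.

If the gentler schedule still fails, make a stable line with inducible dCas9-GFP and the guide, leaving only the oligo to transfect.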